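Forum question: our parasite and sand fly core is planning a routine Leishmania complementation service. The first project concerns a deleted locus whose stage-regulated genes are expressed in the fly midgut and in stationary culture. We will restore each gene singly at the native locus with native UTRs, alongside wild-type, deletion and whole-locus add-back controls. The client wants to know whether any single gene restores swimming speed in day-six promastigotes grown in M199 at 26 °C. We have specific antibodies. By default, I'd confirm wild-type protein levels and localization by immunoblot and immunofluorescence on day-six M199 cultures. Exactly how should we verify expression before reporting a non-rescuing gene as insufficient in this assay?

A non-rescuing line swims like the deletion mutant. That could mean the gene is insufficient, or that its protein was absent, scarce or misplaced when swimming was measured. Verification has to exclude those alternatives in the cells being assayed.

Stage regulation is the first concern, since Leishmania controls expression largely after transcription, often through the 3′ UTR. Here each gene keeps its native locus and UTRs, and the genes are known to be expressed in stationary culture. More decisively, the proposed check uses day-six M199 promastigotes, the same population as the swimming assay. Expression in the midgut would matter for a claim about rescue in the fly, but the client is asking about culture, so fly infections would add nothing to this conclusion.

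Next, a convincing band might come from something other than the restored protein, such as a related gene product. The antibodies are specific, and the deletion line shows any residual signal. A normal average level could conceal a mixture of strongly expressing and negative cells, but immunofluorescence reveals that mixture, as well as mislocalization. Restoring only one allele, or losing a stabilizing partner encoded in the locus, could lower abundance, and the comparison with wild type on the immunoblot would detect either shortfall.

Finally, swimming might stay slow because the deletion background carries an unrelated defect or has changed during culture. The whole-locus add-back tests this directly: if it restores speed, the background is rescuable and the assay can detect rescue.

The default verification is therefore adequate, with little remaining risk of mistaking failed expression for insufficiency. Run the immunoblot, with its usual loading control, and the immunofluorescence on day-six M199 cultures at 26 °C beside the planned controls. Where protein level and localization match wild type and the whole locus rescues, a non-rescuing gene can be reported as insufficient on its own to restore swimming speed under these conditions.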